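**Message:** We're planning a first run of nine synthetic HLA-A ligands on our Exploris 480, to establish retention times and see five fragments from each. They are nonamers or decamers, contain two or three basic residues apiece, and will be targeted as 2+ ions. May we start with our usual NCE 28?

**Reply:** One setting for several candidates can hide any whose best range lies elsewhere. Bacterial mutants, for example, can seem unprotected by indole against an antibiotic when they simply need a different dose.

With peptides, the warning sign is a charge greater than the count of Arg, Lys and His. The optimum can then drop to the mid-teens, even for the fifth strongest fragment, probably because a spare proton assists cleavage. Starting at 28 could make such an ion look poor.

Yours have two charges and at least two basic residues, so none qualifies. For these precursors, 26 to 30 is the recommended starting range. Go ahead at 28.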